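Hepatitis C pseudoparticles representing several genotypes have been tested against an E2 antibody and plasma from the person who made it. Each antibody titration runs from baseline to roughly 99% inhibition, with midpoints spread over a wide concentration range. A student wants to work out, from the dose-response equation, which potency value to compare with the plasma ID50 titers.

Check the plateau first, because it determines which endpoints exist. If T percent of particles are susceptible, inhibition at concentration c follows y = T/[1 + (m/c)^h], with midpoint m and slope h. Setting y to 50 gives IC50 = m × [50/(T − 50)]^(1/h). This fails when T is 50 or less, which is when a control-validated absolute IC20 becomes useful. Here T is about 99, so the bracket is nearly one and IC50 approximately equals m. Use ordinary IC50 values, and look for a strong negative Spearman correlation with plasma ID50.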